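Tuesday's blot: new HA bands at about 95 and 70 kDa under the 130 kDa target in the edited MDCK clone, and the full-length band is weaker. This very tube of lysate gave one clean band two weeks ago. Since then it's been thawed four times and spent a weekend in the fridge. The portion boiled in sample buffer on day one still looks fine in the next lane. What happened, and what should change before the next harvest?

Your protein has almost certainly been cleaved by proteases in the stored lysate. Smaller HA bands appearing as the full-length band weakens are typical, and the intact day-one sample on the same blot clears the clone, antibody and transfer. The 95 and 70 kDa bands are fragments that retain the tag.

The weekend in the fridge probably did most of the damage, helped by the repeated thaws. Proteases still work at 4 °C, and inhibitors wear off, PMSF within hours. Retire that tube and use the boiled portion for now.

For the next harvest, I would do the following:

- Wash the cells twice with ice-cold PBS and scrape them into cold lysis buffer, avoiding trypsin carryover.
- Add a broad protease inhibitor cocktail at 1x and PMSF at 1 mM just before use. Include 1 to 2 mM EDTA for metalloproteases unless a later step needs divalent metals.
- Lyse on ice for 15 to 20 minutes, then clear at about 14,000 g for 10 minutes at 4 °C.
- Reserve a little for the protein assay and immediately heat everything intended for blots in reducing sample buffer, as you did on day one. Five minutes at 95 °C is usual. Store aliquots at −20 °C, or −80 °C for longer periods.
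- Snap-freeze the remaining lysate in single-use aliquots of 20 to 50 µL and keep them at −80 °C. Thaw on ice and discard leftovers. For immunoprecipitation, use lysate on the day you make it.

Save some of the original boiled sample to run beside the new preparation. If fragments ever appear in fresh lysate, lyse a parallel well directly in hot SDS sample buffer, which inactivates proteases quickly. A single band there points to cleavage during extraction, and you can use direct lysis for routine blots.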